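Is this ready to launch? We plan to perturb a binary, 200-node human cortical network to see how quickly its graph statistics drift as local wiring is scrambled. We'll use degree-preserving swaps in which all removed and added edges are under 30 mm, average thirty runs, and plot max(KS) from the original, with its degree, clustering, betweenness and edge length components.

Whenever a score compares distributions, I ask what could be rearranged without its noticing. For max(KS), the concern is long edges: moving them changes the score less than moving short ones, yet does more to change which nodes are hubs. A small value can then hide substantial long-range damage.

That requires long edges to move, and yours can't. Every connection of 30 mm or more stays put, and your swaps fix each node's degree, so long-edge recovery and degree correlation are perfect by construction. Measuring them would add nothing. You are changing only short-range structure, to which the score responds well, so launch it as written.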